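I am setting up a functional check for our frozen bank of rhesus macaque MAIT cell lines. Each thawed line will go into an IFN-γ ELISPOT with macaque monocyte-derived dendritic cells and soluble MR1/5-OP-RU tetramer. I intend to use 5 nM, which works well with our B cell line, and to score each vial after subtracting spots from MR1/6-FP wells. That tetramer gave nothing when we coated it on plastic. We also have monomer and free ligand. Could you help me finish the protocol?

Before you fix the dose, test the 6-FP tetramer with the dendritic cells present. Coated tetramer tests direct recognition, whereas dendritic cells take up the reagent and can move its cargo onto their own MR1. A control that is silent on plastic can then stimulate at high concentrations, and subtracting it would make good vials look weak. The evidence rests on one clone and the cause is unknown, so find out whether it happens with your macaque cells.

1. Dilute both tetramers in parallel from 5 nM to about 0.01 pM. Dendritic cells can give half-maximal 5-OP-RU responses at 1 pM or less, several hundredfold below cell lines.

2. Take background from dendritic cells plus T cells without reagent. Plot 6-FP separately and compare every dose with that background, watching for a rise at the top.

3. For routine testing, pick a dose where 5-OP-RU is clearly positive but unsaturated and 6-FP adds nothing.

4. Fit spots = bottom + (top − bottom)/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare EC50 values by an extra sum-of-squares F-test. If 6-FP climbs without leveling off, record only where it leaves background.

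5. Follow up any climb with coated reagent, wells without dendritic cells, and anti-MR1 versus isotype antibody. Block across the series, since a roughly thirtyfold shift in the agonist curve can be invisible at saturation.

6. Compare your three formats per ligand, counting four per tetramer if fully occupied. Monomer may be about four times as potent as tetramer and twenty times as potent as free ligand.

7. To confirm 5-OP-RU transfer, check that the response vanishes with MR1-knockout presenting cells and returns with wild-type MR1, but not with a mutant unable to present it. This will not explain a 6-FP signal or establish 6-FP as an agonist.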